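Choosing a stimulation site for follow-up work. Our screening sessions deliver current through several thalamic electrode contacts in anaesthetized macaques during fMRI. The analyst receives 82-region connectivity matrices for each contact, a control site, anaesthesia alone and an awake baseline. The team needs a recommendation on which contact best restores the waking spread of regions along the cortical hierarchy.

1. Record the primary analysis before comparing contacts: diffusion embedding, cosine kernel, 10% row density. The conventional normalized angle kernel at that density can miss both contraction and recovery, causing us to discard a useful contact.
2. Schedule normalized angle runs at 10%, 50% and 90% density too. Kernel and density can change the conclusion, so they need wide coverage. Alpha seldom does, so use 0.5 throughout.
3. Verify that all affinity graphs are connected. Fragmentation inflates range and could pass for recovery. If it occurs, increase density across the whole dataset.
4. Subtract the lowest first-gradient score from the highest in each scan. Contrast each contact with anaesthesia alone under matching settings, because settings alter the scale.
5. Tabulate standardized effects for every variant. Picking the smallest p-value would reward chance.
6. Recommend a contact that moves range towards the awake value across settings while the control site does not. Check it against independent signs of arousal, since these recommendations rest on few animals and the pipelines have not been tested directly against each other.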